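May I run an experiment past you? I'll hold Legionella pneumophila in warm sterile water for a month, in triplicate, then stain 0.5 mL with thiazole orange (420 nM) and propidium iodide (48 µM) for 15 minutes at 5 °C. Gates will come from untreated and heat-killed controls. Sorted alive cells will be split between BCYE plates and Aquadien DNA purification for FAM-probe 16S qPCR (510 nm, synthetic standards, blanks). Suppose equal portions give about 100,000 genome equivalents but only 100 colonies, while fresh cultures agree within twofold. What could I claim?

We have a thousandfold gap, so let's ask whether anything could inflate the genomes or suppress the colonies that much.

Thiazole orange comes first, because it binds DNA and fluoresces near the FAM channel. Our 100,000 genomes contain roughly 0.6 pmol of base pairs, so even saturated they carry only about 0.3 pmol of dye. Sorting greatly dilutes the free stain, purification removes most of the remainder, and only part of the eluate enters the reaction. We should end up at roughly nanomolar levels or below, against a hundred nanomolar or more of probe. Constant background is subtracted, inhibition would shrink the gap, and we need an error of ten cycles to create it. Fresh cells carry the same dye and agree within twofold, so we can dismiss this.

Next, we chill the cells, expose them to two intercalators, illuminate them, and put them through sheath fluid and a nozzle onto agar that can generate peroxide. Fresh cells evidently tolerate all that, and BCYE's charcoal limits oxidative damage. Starved cells could be more fragile, but these brief exposures would have to disable 99.9% of them, which seems unlikely. Plating a counted, unstained, unsorted portion would measure any contribution.

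Finally, propidium iodide reports membrane damage. Heat-killed controls locate the leaky cells, but a cell can die slowly and still exclude the dye. That limits what our "alive" gate means, although it leaves the measured gap intact.

We can therefore claim that, after a month in water, about 99.9% of the sorted, apparently membrane-intact Legionella fail to form colonies on BCYE, give or take the roughly twofold calibration. This is consistent with a viable but nonculturable state. To claim that they are really alive or infectious, we would need metabolic evidence or recovery in amoebae, diluted enough to exclude the remaining culturable cells.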